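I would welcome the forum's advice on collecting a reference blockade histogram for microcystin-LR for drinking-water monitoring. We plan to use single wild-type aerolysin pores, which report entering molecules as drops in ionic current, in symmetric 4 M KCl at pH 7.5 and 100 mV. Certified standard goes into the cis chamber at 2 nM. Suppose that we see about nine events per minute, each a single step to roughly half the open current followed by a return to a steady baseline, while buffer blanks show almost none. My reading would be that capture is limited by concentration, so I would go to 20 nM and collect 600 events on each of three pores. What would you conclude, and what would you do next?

Nine events a minute at 2 nM sounds brisk for a protein pore, so I would start with the arithmetic. It corresponds to about 7.5 × 10⁷ per molar per second, while diffusion to a nanometre-sized mouth allows roughly 10⁹. That is efficient capture, but physically possible. Could the events be gating, or dirt in so much salt? The nearly empty blanks argue against both, and a certified standard giving one kind of step makes an impurity an unlikely source.

Counting molecules this way works when each visits independently and leaves the pore unchanged. I know microcystin-LR carries an electrophilic residue that bonds to a cysteine in its target phosphatases, but wild-type aerolysin has no cysteine lining its barrel, and your current returns to a steady baseline. Nothing there suggests accumulating damage or clogging.

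Would tenfold more toxin change that? Concentrated KCl could encourage its hydrophobic side chain to associate or stick to surfaces, but 20 nM is still extremely dilute for a soluble, charged peptide, and losses to the walls would lower the rate without shifting the blockade depth. Proportional capture would give 90 events a minute, or about two thirds of a second between arrivals. You haven't given dwell times, but they would have to be a sizeable fraction of that for crowding to matter, and even then the main cost would be slower collection.

The drinking-water purpose gives me brief pause, since 20 nM is about 20 µg per litre, well above the usual guideline of 1 µg per litre. However, you are recording a single-molecule signature, and concentration should set how often it appears without altering its depth. Detection limits in real water are a separate experiment.

I am fairly confident in your reading, and although one concentration cannot prove proportionality, the step you propose tests it for free. Six hundred events should take about seven minutes and define the peak well, with three pores showing its reproducibility. Go to 20 nM and collect the histograms.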